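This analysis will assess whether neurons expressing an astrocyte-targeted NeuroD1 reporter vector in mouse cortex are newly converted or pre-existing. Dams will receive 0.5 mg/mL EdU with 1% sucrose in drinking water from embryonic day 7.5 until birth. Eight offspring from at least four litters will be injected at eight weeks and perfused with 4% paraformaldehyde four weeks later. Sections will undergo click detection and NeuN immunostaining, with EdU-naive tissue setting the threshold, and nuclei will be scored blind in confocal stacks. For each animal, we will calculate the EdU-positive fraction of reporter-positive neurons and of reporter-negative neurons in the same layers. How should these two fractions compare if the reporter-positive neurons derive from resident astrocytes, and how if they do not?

Let's draw the two histories. Cortical neurons are born at roughly embryonic days 11 to 17, during EdU exposure, then stop dividing and keep their label. Cortical astrocytes expand mainly after birth, when EdU has been withdrawn.

Could astrocytes still be labelled? Their embryonic progenitors certainly take up EdU, and a threshold set on naive tissue can count faint remnants. But each postnatal division halves the label on average, so we expect many negative or faintly speckled astrocyte nuclei beside brighter neurons. To erase the contrast, astrocytes would have to score positive about as often as neurons. That is unlikely, although partial retention would narrow the gap. Staining for Sox9 in the uninjected cortex gives us the actual astrocyte baseline, and recording intensity helps separate remnants from full labelling.

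Does incomplete neuronal labelling cancel? Uptake varies with maternal drinking and neuronal birthdate, but we compare within the same animal and layers, which largely matches both. A vector preference for certain neuronal subtypes might shift the fraction slightly, but hardly down to astrocyte levels after such continuous exposure.

If the reporter-positive neurons derive from astrocytes, we expect their EdU-positive fraction to be much lower than that of reporter-negative neighbours, near the astrocyte baseline, which need not be zero. If they are pre-existing neurons expressing the vector, both fractions should be high and about equal. A mixture would fall between these values, so equal fractions argue against substantial conversion without excluding rare events.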